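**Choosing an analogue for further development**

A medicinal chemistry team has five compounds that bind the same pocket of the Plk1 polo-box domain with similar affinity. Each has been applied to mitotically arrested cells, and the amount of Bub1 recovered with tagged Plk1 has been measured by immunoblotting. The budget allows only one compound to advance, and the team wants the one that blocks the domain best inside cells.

Most people would rank the compounds by Bub1 loss. That ranking may reward indirect effects, because Bub1 needs priming by Cdk1, whose activity probably drops when Plk1 is inhibited. Recovery can fall by roughly half without displacement, despite nocodazole and okadaic acid.

Rank them using PBIP1/CENP-U, which Plk1 primes itself. Resolve and detect its slow, phosphorylated form, then calculate R = background-subtracted phospho-PBIP1 / precipitated bait and F = R(analogue) / R(vehicle). Compare apparent inhibition, 1 − F, at matched doses.

Before choosing, repeat with bait mutated at a compound-contacting residue, having confirmed in vitro that it binds phosphopeptide and resists all five analogues. Favor a compound giving low F with wild type and F near 1 with the mutant. Losses from fully resistant bait are indirect or off-target.

The mutant can sustain PBIP1 priming itself, so also measure both PBIP1 forms in wild-type inputs. Retest at a lower dose or shorter exposure wherever the shifted form fades.

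Support is limited and laboratories disagree, so check Bub1 on the resistant bait in your own cells.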